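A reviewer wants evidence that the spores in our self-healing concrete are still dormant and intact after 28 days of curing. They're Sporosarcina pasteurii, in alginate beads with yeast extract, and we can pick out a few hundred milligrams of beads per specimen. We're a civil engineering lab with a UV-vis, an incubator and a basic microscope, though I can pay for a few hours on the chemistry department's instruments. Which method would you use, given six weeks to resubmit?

I'd use plate counts with and without a heat treatment, backed by phase-contrast images. Surviving heat and then forming a colony shows that a spore was both dormant and viable, which answers the reviewer directly.

Dissolve about 100 mg of weighed beads in 1 ml of sterile, cold 50 to 100 mM sodium citrate, crushing them if mineralised. Spin and wash promptly so the yeast extract doesn't trigger germination. Heat half at 80°C for 10 minutes, then plate dilutions of both halves on tryptic soy agar with 2% filter-sterilised urea for two to four days at 30°C. Similar counts mean that the survivors are mostly dormant. Use three specimens, with fresh beads to show the fraction surviving curing and spore-free beads to reveal contaminants.

Borrow a phase-contrast microscope with a 100× oil objective, probably from biology, and score about 200 spores per sample. Dormant spores look bright and germinated ones dark.

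If counts are poor but the spores look bright, spend your chemistry hours measuring dipicolinic acid, which intact spores retain, by terbium fluorescence after autoclaving. Wash thoroughly first, because citrate interferes. Direct UV readings would be confounded by the yeast extract.

Cast new specimens this week if you have none to spare, and practise on fresh beads while they cure, checking that your spore stock tolerates the heat step.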